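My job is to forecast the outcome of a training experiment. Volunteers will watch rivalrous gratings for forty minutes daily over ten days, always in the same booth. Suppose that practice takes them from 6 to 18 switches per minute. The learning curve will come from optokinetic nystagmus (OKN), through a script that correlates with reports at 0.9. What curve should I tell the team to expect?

I notice that one counter has to serve at both ends of a wide range. Its correlation tells me that its output rises with the truth, but not how steeply. If it makes up events at a constant pace and catches only a portion of the real ones, the inventions dominate at the bottom and the omissions at the top.

Day one is my bottom and day ten my top. Trying purely illustrative values, 70% caught and three invented per minute, I get 7.2 rising to 15.6. A tripling would look like little more than a doubling, and we would undersell the training.

I'll tell them to expect a curve that is probably too shallow, by an amount I can't yet give. OKN tends to overestimate slow switching and underestimate fast switching, although the evidence is slight and my arithmetic is just a plausible explanation. It's tempting to blame smoothing for swallowing short percepts late in training, but compression can occur without that, so a shorter filter may achieve nothing.

I'll ask for reported rivalry and physical replay, spanning slow and fast rates, on the first and last days. Regressing OKN rate on the reference will give me slope h and intercept f. If these hold steady, along with blinks and tracking loss, I'll correct every point as (rate − f)/h. If they drift, each session will need its own calibration. We'll plot the raw and corrected curves together.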